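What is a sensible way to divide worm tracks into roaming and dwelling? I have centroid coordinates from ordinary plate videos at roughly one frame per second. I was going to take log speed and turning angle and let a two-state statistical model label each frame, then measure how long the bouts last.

**Best answer:** Use a hidden Markov model with Student's t emissions (five degrees of freedom). Gaussian emissions let one outlier force a switch, even on logged data, which shreds bouts. While fitting, share one covariance across states and fix the switching probability at Δt/τ, with Δt the frame interval and τ initially 86,400 s. No single frame can then flip the state.

Replace turning angle, which is noisy in slow worms, with a reversal flag (successive velocities have a negative dot product). Keep acceleration, because its correlation with speed marks dwelling.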